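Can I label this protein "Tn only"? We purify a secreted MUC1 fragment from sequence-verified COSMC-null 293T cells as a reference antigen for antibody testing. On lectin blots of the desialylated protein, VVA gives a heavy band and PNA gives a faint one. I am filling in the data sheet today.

Not yet, because that faint band may be real Core 1. COSMC2, formerly assumed to be a pseudogene, appears to keep a little C1GALT1 synthase working in human cells that lack COSMC entirely. Make the fragment in C1GALT1-knockout 293T cells, desialylate equal amounts of both preparations and compare them on one long-exposure PNA blot. Extra signal in yours probably reflects Core 1, in which case you should switch hosts. The evidence for this backup comes only from lectins, so use mass spectrometry to establish what your protein carries. Today, write "Core 1 strongly reduced."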